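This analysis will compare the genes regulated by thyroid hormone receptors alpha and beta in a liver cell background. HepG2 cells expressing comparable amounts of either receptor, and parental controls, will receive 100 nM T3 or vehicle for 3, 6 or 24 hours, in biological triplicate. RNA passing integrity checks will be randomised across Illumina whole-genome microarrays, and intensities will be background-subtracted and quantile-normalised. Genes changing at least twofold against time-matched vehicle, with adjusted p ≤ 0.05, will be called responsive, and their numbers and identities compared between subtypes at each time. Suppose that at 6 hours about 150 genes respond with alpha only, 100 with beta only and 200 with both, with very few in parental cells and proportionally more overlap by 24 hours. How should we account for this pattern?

Your comparison turns on how the lists are made. Fold-change and significance cutoffs work well for picking out strong responders, but comparing the lists assumes that genes sit well clear of the boundary. Many T3 responses at 6 hours will be modest and still rising. A gene induced 2.2-fold with alpha and 1.8-fold with beta becomes "alpha only", although triplicates can barely distinguish those responses.

That effect could be large enough to explain your pattern. Of 450 responsive genes, 200 are shared, or 44%. As a rough illustration, if every gene responded identically through both receptors but had a 60% chance of passing in each line, you would expect about 43% overlap. Slightly stronger or faster alpha responses would supply the 150 versus 100 imbalance. As responses grow by 24 hours, more would clear the cutoff in both lines, increasing the overlap.

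Quantile normalisation relies on broadly similar expression distributions, which a few hundred changes among many thousands of genes should leave intact. The quiet parental cells also support the responses being receptor-dependent.

I would account for this as a largely shared gene programme, split by thresholds and modest differences in strength or timing. The counts do not establish 250 subtype-specific targets. Plot alpha against beta log fold changes at each time and test the receptor-by-T3 interaction directly. I expect most "only" genes to lie near the diagonal, moving the same way with both receptors. Reserve "specific" for those with a clear interaction and a response convincingly near zero through the other subtype across the time course, confirmed by qPCR.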